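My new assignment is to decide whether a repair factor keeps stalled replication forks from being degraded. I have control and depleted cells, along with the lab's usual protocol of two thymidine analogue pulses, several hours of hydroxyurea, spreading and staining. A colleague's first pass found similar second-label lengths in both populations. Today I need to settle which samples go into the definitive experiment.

Equal lengths leave me with two possibilities: both nascent strands survived, or one was resected while the other still stains. Counting more fibres cannot separate them, but S1 nuclease can, by digesting the unpaired strand.

Each condition therefore needs two permeabilised dishes, one receiving S1 (20 U/mL, 37°C, half an hour) and one receiving buffer, before I spread. I'll include mirin-treated partners too. If depletion shortens tracts only in the digested set, and mirin prevents it, I have support for MRE11-dependent degradation. Evidence for such masking is narrow, so these pairs are my check.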